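**When does an inhibitor's effect belong to its target?**

In sea urchin embryos, Smad6 blocks the developmental signal BMP. A little extra also suppresses responses to a second signal, Nodal, probably through related machinery, so the resulting pattern overstates BMP's role.

In mice, an inhibitor of salt-inducible kinases can also raise parathyroid hormone, which probably adds its own push to kidney gene regulation. Both readouts combine two effects under one name.

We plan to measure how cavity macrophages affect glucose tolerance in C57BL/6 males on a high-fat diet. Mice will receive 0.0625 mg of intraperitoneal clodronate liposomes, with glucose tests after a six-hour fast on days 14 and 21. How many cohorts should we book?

This design also trusts one agent to touch one contributor, and anything else it touches will be miscredited. Here that includes the liver, which regulates glucose, so the cavity's role could be magnified or masked.

This dose clears resident cavity macrophages without overt neutrophilia, yet destroys most Kupffer cells within 24 hours. The omentum appears partly depleted too. Unlike Smad6, it has no established selective window, and liver counts recover through replacement.

1. Book treated and control cohorts for 24 hours, day 14 and day 21, collecting lavage, liver and omentum.
2. Gate Kupffer cells as F4/80-high and CD11b-intermediate, then score TIM4. Normal totals with a smaller positive fraction indicate replacement.
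3. Book a seventh cohort to receive 100,000–200,000 congenic cavity macrophages on day eight, and locate them afterwards.
4. Unless this reverses the effect, report it as depletion across several tissues.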